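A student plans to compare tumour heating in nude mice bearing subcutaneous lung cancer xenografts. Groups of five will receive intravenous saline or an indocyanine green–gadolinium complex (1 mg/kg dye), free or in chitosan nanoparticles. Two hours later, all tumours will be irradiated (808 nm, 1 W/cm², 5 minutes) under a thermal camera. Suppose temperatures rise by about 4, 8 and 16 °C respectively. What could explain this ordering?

My first question is how much heat needs no dye at all. The laser delivers 300 J/cm², and blood and water absorb a little at 808 nm, so tissue will warm. To explain the ordering, though, that background would have to differ fourfold between otherwise similar groups. Saline measures it at 4 °C, leaving about 4 °C attributable to free complex and 12 °C to nanoparticles.

Is there enough dye for that? A 20 g mouse receives 20 μg. If the tumour holds a few percent of the dose per gram, I get roughly 1 μM, adding an absorption coefficient of a few tenths per centimetre. That rivals or exceeds the tissue's own absorption, so these rises are plausible.

Timing also fits. Unprotected indocyanine green clears through the liver within minutes, and although complexation may slow this, particles can plausibly retain more at two hours. Dye also bleaches during irradiation, and encapsulation can protect it.

I would read the ordering as background tissue heating, plus modest heating from residual free complex, plus greater heating from nanoparticles that keep more intact dye in the tumour. Better delivery is the likeliest main cause, with photostability possibly contributing, so threefold extra heating need not mean exactly threefold accumulation.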